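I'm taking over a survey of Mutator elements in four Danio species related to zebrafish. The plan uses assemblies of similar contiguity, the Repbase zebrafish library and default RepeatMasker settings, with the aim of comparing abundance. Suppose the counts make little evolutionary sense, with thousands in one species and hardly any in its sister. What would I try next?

Those thousands would all owe their identity to a few library records. Whenever many observations inherit one label, they are right or wrong together. An expansion of a single misnamed repeat would look just like a Mutator invasion, and I might invoke horizontal transfer. Transfer does happen, but these zebrafish Mutator records lack transposase support, so I should suspect the names first. Adjusting thresholds cannot test them.

Because the library may have the superfamily wrong, I'd examine each contributing consensus, and should do so even if the counts look tidy. That means translating six frames and checking the DDE residues and conserved blocks against trusted Mutator catalytic domains. I'd then search all four assemblies by tBLASTn, one transposase per clade, and validate those finds too. Only validated families enter the comparison, and any species without one is recorded as "none confirmed".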